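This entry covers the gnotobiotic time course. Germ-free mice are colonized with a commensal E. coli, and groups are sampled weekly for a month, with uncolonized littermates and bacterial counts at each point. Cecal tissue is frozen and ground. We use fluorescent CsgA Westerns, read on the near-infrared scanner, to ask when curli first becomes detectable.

1. Boil 50 mg of powder in 500 µL of SDS sample buffer for 10 minutes, pellet at 25,000 × g for 5 minutes, and wash twice with water. This removes soluble protein.
2. Disperse in 500 µL of 90% formic acid in the hood, freeze at −80°C for 1 hour, and lyophilize for 24 hours in acid-compatible equipment.
3. Do step 2 three times in all. The single treatment used for cultures can leave tissue curli aggregated, falsely delaying its apparent onset.
4. Add 50 µL of 1× sample buffer, spin for 2 minutes to clear debris, and immediately load 20 µL unboiled.
5. Transfer and scan the wells too, because undissociated curli stays there however sensitive the scanner is.
6. Score monomer (15–17 kDa) and dimer against littermate controls and bacterial counts. Retreat samples with well-only signal, which suggests incomplete depolymerization.

This approach rests on limited Salmonella work and is untested for E. coli. First compare zero, one and three rounds on equal aliquots, checking that signal shifts into the bands.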